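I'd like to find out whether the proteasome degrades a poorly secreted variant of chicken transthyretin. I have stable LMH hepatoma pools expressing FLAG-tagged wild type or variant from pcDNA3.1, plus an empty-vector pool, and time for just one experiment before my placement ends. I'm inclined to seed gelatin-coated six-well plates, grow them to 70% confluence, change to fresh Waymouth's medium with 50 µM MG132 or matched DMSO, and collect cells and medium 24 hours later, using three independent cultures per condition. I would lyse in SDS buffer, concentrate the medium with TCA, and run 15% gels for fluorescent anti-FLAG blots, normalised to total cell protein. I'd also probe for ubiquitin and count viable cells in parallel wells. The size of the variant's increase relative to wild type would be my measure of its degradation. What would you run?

The amount of variant in a well reflects how much is made as well as how much is destroyed, and MG132 could change both. Your pcDNA3.1 constructs use the CMV promoter, whose output can rise substantially under proteasome inhibition. Wild type would not reliably correct for this, because separate pools have different integration sites, and extra wild type leaves the cell while extra variant stays behind. At 50 µM for 24 hours, you also risk suppressed translation, inhibition of lysosomal proteases and dying cells spilling protein into the medium. I can't predict which would dominate in LMH cells, but you could get a convincing increase without any proteasomal degradation. Ubiquitin blots and viability counts would not resolve that ambiguity.

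Other escape routes are better covered. Aggregated variant should mostly be recovered in SDS, provided you boil and load the whole lysate, and collecting medium lets you distinguish secretion from destruction. The empty-vector pool identifies nonspecific bands, and 15% gels suit the monomer. However, if your Waymouth's contains serum, TCA will bring down enough albumin to distort the lanes and obscure the secreted fraction.

I would run a short cycloheximide chase instead, using serum-free Waymouth's after rinsing the wells. Pretreat for one hour with 10 µM MG132 or DMSO, then replace the medium with the same treatment plus 50 µg/mL cycloheximide. Collect cells and medium at zero, three and six hours from your three independent cultures, keeping your ubiquitin and viability checks. Add the cellular and secreted FLAG signals, corrected for the fraction of each loaded, and express that total relative to each treatment's own time zero. If the variant's total falls faster than wild type's and MG132 slows the loss, you have good support for proteasomal degradation. If it barely falls, you can conclude only that it is stable over those six hours.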